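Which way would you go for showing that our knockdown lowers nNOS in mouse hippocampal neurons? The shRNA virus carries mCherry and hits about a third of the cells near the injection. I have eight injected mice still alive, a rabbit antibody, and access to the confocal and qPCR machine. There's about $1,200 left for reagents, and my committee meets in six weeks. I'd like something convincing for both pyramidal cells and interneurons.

I'd use confocal immunostaining, comparing mCherry-positive cells with their uninfected neighbors. Skip bulk qPCR, since even perfect knockdown in a third of cells gives only about a 33% drop.

The catch is that standard 4% paraformaldehyde largely hides nNOS in pyramidal cells and can miss weakly expressing interneurons, probably by masking epitopes. Brief 1% fixation can reveal both, though the gain may depend on your antibody.

- In weeks one and two, compare 1% and 4% perfusions on spare mice, with a short post-fix at the same concentration. Check that mCherry survives 1% in one injected mouse, and cryoprotect the soft tissue. Titrate the antibody around 1:500 and use a far-red secondary. Check specificity on knockout tissue if you can borrow some.
- In week three, perfuse the remaining injected mice with whichever condition shows both populations, or split them and compare only within each fixation.
- Image thin planes at fixed, unsaturated settings and outline somata blind to nNOS. Identify interneurons with GAD67, since successfully silenced cells vanish from an nNOS-based selection. Compare intensities and the fraction positive, with the mouse as your n. Check processes too, since they can stain when the soma is blank.

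If pyramidal staining stays weak in the pilot, switch to RNAscope or HCR for Nos1 and Gad1 on 4% fixed tissue, recovering mCherry with an antibody. That measures transcript only and could take most of your budget, so get a quote now. Keep adjacent sections for protein in strongly expressing interneurons.

If you have a scrambled mCherry virus, inject three or four mice this week, because neighboring cells can't control for the effects of infection itself.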